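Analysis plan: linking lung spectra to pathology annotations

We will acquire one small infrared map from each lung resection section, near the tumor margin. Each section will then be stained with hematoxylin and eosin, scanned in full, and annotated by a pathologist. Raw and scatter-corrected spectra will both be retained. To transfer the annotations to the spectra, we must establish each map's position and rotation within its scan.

Lung sections contain air spaces and are surrounded by bare slide, so both images will include background. Mutual information (MI) counts tissue consistently overlying glass as agreement. Partly empty windows can therefore outscore the true site, even with a dedicated background class. We will instead maximize restricted mutual information, which softly penalizes such overlaps without prescribing which tissue clusters correspond.

Background will receive label 0 in both images. We will threshold integrated absorbance in the raw spectra, since scattering correction makes empty pixels appear absorbing. In the scan, we will subtract the glass color in optical density space and mark near-white pixels. At matched pixel size, k-means will divide the foreground into eight spectral and ten stain clusters.

Each position and rotation will be scored in bits as

RMI = MI + m·log₂(1−α) + b·log₂(1 + αm/b),

where MI includes label 0, m is the fraction labeled 0 in exactly one image, b is the fraction labeled 0 in both, and α = 0.25. The final term is zero when b = 0.

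We will accept placements only if m is small, internal structures align, and the location persists with different cluster counts and α from 0.2 to 0.4.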